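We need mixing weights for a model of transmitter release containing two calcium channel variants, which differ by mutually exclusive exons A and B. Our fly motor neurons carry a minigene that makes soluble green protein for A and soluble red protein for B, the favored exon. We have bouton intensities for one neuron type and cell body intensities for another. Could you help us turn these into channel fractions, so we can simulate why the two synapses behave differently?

Those weights could build a false difference into your model. In larval motor neurons, soluble reporters can lean further toward the favored exon at boutons than at cell bodies, so identical splicing could look different in your two datasets. Support is confined to one gene, and there is no standard correction.

Start by imaging the missing compartment for each type, then repeat everything with the fluorophores interchanged, at unchanged settings. Within each type and compartment, calculate q = sqrt(R1 × R2), using red/green from the B-red construct as R1 and green/red from the B-green construct as R2. The B reporter fraction is q/(1 + q). Ask whether the types still differ at matching locations.

Next, see whether B/A rises from soma to bouton with both constructs. If the direction flips, suspect the fluorophores. If it persists, check background subtraction and light from neighboring cells.

Treat even calibrated fractions as provisional, and simulate a broad range. They count accumulated soluble protein, so actual synaptic channel weights need support from isoform-specific tags on the endogenous channel.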